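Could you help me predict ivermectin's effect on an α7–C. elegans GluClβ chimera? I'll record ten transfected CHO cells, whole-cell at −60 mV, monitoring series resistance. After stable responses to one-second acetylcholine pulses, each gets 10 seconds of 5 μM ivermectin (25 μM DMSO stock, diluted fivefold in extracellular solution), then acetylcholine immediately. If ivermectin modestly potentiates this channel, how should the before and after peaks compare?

In this chimera, acetylcholine binds the α7 extracellular domain and opens a chloride pore supplied by GluClβ. Ivermectin is very lipophilic and acts on this receptor family by entering the membrane and binding between transmembrane helices. It is normally delivered from a concentrated DMSO stock, so that the cell sees about 0.1% solvent or less.

Here, diluting a 25 μM stock in DMSO fivefold gives the intended 5 μM ivermectin, but in 20% DMSO. That is roughly 2.8 M solvent, against a normal solution osmolarity of about 0.3 osmol/L, and the extracellular salts are diluted by a fifth as well. Ten seconds is long enough to draw water out of the cell and let DMSO enter, with swelling to follow on washout. The solvent also perturbs the bilayer and can alter channel gating directly. Your second acetylcholine pulse arrives in the middle of this disturbance.

You therefore cannot expect the modestly larger second peak that potentiation would otherwise give. Shifts in holding current, increased leak and lost seals are likely, and surviving cells will probably give reduced or erratic responses. Even an increase could not be assigned to ivermectin. Monitoring series resistance will flag some of the damage, but it won't separate drug from solvent, and recording ten cells won't average out an exposure that every cell receives only before its second measurement.

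Make a 5 or 10 mM stock instead, and dilute it 1:1000 or 1:2000 just before use, giving 0.1% or 0.05% DMSO. Match that solvent level in all solutions and run vehicle-only cells with the same timing. Use a submaximal acetylcholine concentration so that there is room for potentiation, and a fresh coverslip for each cell because ivermectin washes out poorly. Under those conditions, modest potentiation should appear as an after-to-before peak ratio somewhat above one and above the vehicle ratio.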